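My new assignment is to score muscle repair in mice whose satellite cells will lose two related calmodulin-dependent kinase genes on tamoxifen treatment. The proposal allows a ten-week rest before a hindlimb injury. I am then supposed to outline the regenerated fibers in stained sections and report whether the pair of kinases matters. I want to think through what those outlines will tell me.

Regenerated fibers come from satellite cells that wake with whatever protein they held at rest. That can include CaMKII three months after tamoxifen, so my first round of repair might understate what these genes do.

I'll sort cells from uninjured and once-regenerated legs and assay recombination and protein immediately, with controls and without culture. Suppose clean, efficiently deleted cells keep the kinases until the muscle has regenerated. In that case I'll pilot a preparatory injury, eight weeks of recovery and a reinjury, outlining fibers on day 14 beside a singly injured group.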